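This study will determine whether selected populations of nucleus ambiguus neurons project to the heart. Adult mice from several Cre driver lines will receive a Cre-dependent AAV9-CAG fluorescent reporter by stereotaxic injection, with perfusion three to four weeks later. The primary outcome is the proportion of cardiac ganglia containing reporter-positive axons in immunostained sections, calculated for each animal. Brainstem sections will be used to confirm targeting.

Stocks will be diluted to 1–2 × 10¹² vg/ml, typically tenfold, and 50 nl will be placed at each of three sites along the right nucleus. Higher doses in the ventrolateral medulla risk sudden toxicity at two to three weeks, removing animals before the outcome can be measured. Early recovery will therefore not count as evidence of tolerance. As the toxic threshold is unknown, every lot must first pass a full-length pilot with daily health checks. Late deterioration will prompt dose reduction, and all losses will be reported with dose and timing.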